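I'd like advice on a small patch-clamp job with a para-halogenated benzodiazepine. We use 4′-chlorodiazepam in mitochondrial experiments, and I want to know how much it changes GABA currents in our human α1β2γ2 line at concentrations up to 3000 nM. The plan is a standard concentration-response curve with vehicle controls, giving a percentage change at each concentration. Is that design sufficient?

Your design is sufficient. Para-halogenated benzodiazepines cause trouble when a flat curve is taken to mean inactivity, since some of them reduce α1β2γ2 currents only with flumazenil present. Those apparent negatives need a second curve. However, 4′-chlorodiazepam inhibits this receptor whether or not flumazenil is there. The effect you want to quantify is visible in the ordinary experiment.

Use GABA close to EC10, around 2 µM for this system, and wait for stable control responses. Expose the cells to each drug concentration before adding GABA so that the effect can develop. Run vehicle on the same timetable, since otherwise rundown could inflate the apparent inhibition, and collect at least four independent experiments.

Divide each response by that cell's initial GABA response. Percentage inhibition is then 100 × (1 − normalised drug response / normalised vehicle response). Fit an IC50 if the concentrations define the curve well enough.

Go ahead with the single curve, and report the inhibition at each of your working concentrations.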